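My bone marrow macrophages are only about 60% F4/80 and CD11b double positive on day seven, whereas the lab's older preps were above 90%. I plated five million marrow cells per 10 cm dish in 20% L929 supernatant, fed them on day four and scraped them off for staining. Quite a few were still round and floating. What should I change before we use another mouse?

My best bet is weak L929 supernatant, since M-CSF varies between batches and round floaters suggest incomplete differentiation.

- Compare your batch at 20% and 30% against a proven batch or 20 to 25 ng/ml recombinant M-CSF, using frozen marrow if available. If only the control works, replace your supernatant.
- Feed on days three and five or six. If you still have plates, refeed and restain on day nine.
- Rinse away floaters before harvesting, as they dilute purity. Lift with cold PBS containing 5 mM EDTA, since hard scraping kills cells.
- Use Fc block and gate on live singlets. Try regating your existing data first: CD11b positive, F4/80 low cells suggest immaturity or leftover granulocytes.

Freeze spare marrow next time in 90% serum with 10% DMSO for testing future batches.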